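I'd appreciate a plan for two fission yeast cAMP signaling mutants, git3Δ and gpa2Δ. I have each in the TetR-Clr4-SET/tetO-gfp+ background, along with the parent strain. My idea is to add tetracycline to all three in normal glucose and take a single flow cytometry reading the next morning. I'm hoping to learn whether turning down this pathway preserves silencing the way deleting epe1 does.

Add a reading before tetracycline, because it decides what the morning reading can mean. Although git3Δ lowers Epe1 and increases silencing at the native mating-type boundary, it weakens silencing of this reporter before release. Green cells the next day may simply have started poorly silenced. Whether gpa2Δ shares the defect isn't established, so check it separately.

1. Run each untreated mutant beside the parent in normal glucose, with the same cytometer settings and size gate.
2. Overlay the GFP distributions, and repeat with independent cultures.
3. For any mutant reproducibly shifted toward higher GFP, report an initial silencing defect and leave inheritance unresolved in this assay. Dividing by its starting off fraction won't give it the parent's chromatin.

Expect git3Δ to fall into that group. To study its inheritance, use otr::ura4+ in ago1Δ cells, where pericentric silencing depends on inheritance and git3Δ partially restores it. Move git3Δ to that system, and let the gpa2Δ baseline decide whether its release experiment goes ahead.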